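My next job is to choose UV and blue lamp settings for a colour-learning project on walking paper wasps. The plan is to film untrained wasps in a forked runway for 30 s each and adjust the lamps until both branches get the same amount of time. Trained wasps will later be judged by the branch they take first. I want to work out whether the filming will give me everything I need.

Time spent combines entering with staying, so equal totals need not mean equal first choices. In walking honey bees, time-matched UV loses at first and overtakes later. For wasps, that isn't established.

I will rescore 70 to 100 calibration films, enough to catch a 2:1 bias, for first entry and separately for occupancy each second. If both are balanced, my settings stay. If not, I will compare intensity ratios on first entry. Then I will confirm in fresh wasps and judge trained animals against equally exposed controls instead of 50:50.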